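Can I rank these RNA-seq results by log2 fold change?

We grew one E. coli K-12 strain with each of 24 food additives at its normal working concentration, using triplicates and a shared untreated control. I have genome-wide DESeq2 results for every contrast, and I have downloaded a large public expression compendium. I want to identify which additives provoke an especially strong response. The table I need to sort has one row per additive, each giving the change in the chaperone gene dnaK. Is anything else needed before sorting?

Yes, you can sort those fold changes directly, because every row describes the same gene in the same strain.

Extra work is warranted when you rank different genes against one another to find unusually responsive pathways. Some genes vary widely across conditions and others are tightly held, a difference known as transcriptional plasticity. Enrichment on raw fold changes then favors the habitually variable pathways. The remedy is to estimate plasticity from a diverse compendium of the same species and regress it out first.

In your table, plasticity does not differ between rows. However readily dnaK moves, that tendency is common to all 24 comparisons and cannot give one additive an advantage. You do not need the compendium for this.

Take all the contrasts from one model, including batch if relevant, and plot the ordered dnaK estimates with confidence intervals. If you want to say that one additive exceeds another, test that contrast directly, since neighboring ranks may differ only by noise. Describe the result as dnaK induction at the concentrations you used.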